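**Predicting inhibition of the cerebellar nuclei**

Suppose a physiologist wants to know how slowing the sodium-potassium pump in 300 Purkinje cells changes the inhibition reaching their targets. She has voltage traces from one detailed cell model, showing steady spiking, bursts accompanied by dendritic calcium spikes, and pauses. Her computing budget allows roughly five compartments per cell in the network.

Such traces arise from two spike generators separated by dendritic cable. The soma fires steadily while potassium current restrains the dendrites, and bursts begin when that restraint fails. Collapsing the tree shortens the separation and can erase steady firing. The network would then burst abnormally before any pump slowing, corrupting the predicted change in inhibition.

Restore the distance first, since extra dendritic load is unlikely to help. Reduce the branches to three serial cylinders of radius √(Σrᵢ²) and length Σ(lᵢrᵢ)/Σrᵢ. Attach them to the soma by a cylinder with active dendritic membrane, trying 400 µm by 3 µm in diameter. Multiply dendritic capacitance, calcium shell depth and channel, pump and exchanger densities by C, the original dendritic area divided by the new.

At the model's own axial resistivity, vary this connector's length and update C until every phase returns. Lost bursts can indicate either too much length or too little. Refit any potassium accumulation rate, starting from its original value divided by C.

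The connector is artificial and lightly validated, so compare pump block and synaptic responses with the detailed cell before assembling the network.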